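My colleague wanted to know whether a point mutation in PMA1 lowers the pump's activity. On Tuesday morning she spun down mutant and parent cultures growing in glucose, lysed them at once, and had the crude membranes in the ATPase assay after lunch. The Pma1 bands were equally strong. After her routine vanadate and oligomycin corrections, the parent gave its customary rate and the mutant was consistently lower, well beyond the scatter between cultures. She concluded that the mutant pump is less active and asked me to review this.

Low activity beside a strong band can be a handling artefact when cells have been starved or membranes stored frozen. In combination, those steps can erase the Pma1 signal and leave only oligomycin-sensitive background. Her cells, however, came straight from glucose, and the membranes were assayed within hours, so neither loss applies. The parent's normal rate agrees with that.

Her reading stands. She should report the mutant's corrected activity as a fraction of the parent's, with its uncertainty, and conclude that the mutation lowers activity under her assay conditions.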